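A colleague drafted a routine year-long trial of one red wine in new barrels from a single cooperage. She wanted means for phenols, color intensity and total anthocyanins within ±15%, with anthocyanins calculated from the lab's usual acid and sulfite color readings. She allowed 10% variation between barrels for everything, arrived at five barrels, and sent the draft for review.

Five barrels cover phenols and color, but her anthocyanin estimate may be about ten times as variable as either. Aging shrinks the remainder left after subtracting sulfite-resistant color, so its coefficient of variation (CV) can reach 30–50%. She should recalculate n = (t × CV/15)², using the 95% t value with n − 1 degrees of freedom, and expect possibly dozens. Before buying them, she should test year-old barrel samples by both her assay and HPLC or the pH-differential assay. Their lower CVs, roughly 3–10%, remain tentative and unexplained, but confirming one would justify five barrels.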